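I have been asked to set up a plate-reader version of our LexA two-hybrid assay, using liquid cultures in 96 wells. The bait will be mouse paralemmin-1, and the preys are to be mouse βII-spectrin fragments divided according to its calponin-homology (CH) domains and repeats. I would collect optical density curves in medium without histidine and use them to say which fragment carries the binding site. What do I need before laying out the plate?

Above all, I need 185–411 in the wells next to 169–411. Both lack CH1, but the shorter one also loses CH2's opening helix, which turns a weak signal into a strong one. If I followed only the domain diagram, I would leave that suppression in place and could read sluggish curves as poor binding. More precise density readings would not fix that. I will give each prey empty-bait wells and save cells for a blot. Provided the controls stay flat and prey levels are comparable, I will base further deletions on 185–411.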